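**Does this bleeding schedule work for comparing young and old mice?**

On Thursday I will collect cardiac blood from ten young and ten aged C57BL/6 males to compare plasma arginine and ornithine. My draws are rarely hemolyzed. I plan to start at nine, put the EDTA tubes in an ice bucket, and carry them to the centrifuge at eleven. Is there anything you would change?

**Best answer:** Bring the centrifuge to the mice. Spin each tube immediately, quick-freeze its plasma, and store it at −80°C, spacing out the animals as needed.

Two hours on ice can take arginine from around 100 µM to below 20 µM and push ornithine above 150 µM, which could swamp an age effect. Arginase working in the tube is the likely cause, and a clean draw does not ensure protection. The evidence is preliminary, so if you must wait, first compare immediately spun and held portions of blood from both ages.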